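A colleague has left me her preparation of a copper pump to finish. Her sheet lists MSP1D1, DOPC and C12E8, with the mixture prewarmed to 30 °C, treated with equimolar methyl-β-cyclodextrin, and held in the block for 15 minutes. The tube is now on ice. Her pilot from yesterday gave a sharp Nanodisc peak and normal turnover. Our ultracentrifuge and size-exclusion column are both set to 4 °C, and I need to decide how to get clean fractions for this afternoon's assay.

I should carry on at 4 °C with the usual spin and column. I will centrifuge at 100,000 × g for 20 minutes, take the supernatant without disturbing any pellet, and run it in cold buffer containing no detergent.

Seeing cyclodextrin on the sheet and a tube on ice did make me check the order of events. Low temperature causes trouble if the mixture is cold while cyclodextrin is taking up the detergent. DOPC then makes fewer and more varied discs even though it remains fluid, probably because the lipid exchanges too slowly. Her sheet shows that the sample was already at 30 °C when the reagent went in and stayed there for 15 minutes. The discs had formed before the tube reached the ice, so that problem does not apply.

I have no reason to rewarm the sample or repeat the assembly. I will follow absorbance at 280 nm, use a gel to find where pump and scaffold run together ahead of the empty discs, and keep those fractions chilled until the assay.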